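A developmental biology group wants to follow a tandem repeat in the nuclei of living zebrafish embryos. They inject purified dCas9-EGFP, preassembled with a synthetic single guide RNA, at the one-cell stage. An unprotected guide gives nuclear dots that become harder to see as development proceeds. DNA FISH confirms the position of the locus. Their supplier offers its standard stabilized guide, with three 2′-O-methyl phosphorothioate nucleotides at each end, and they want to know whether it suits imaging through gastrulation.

A fluorescent dot appears when many protein molecules, each holding an intact guide, gather on a repeated target. Useful guide chemistry must therefore slow degradation while preserving the features that the protein recognizes.

First, consider degradation. Exonucleases attack RNA from its ends, so resistant terminal nucleotides can extend a guide's life. This argues for protecting both ends unless one of them is needed in its native form.

Second, ask when that exception arises. In dCas13 RNA imaging, the guide consists of a spacer and a short direct repeat, and the repeat that the protein must recognize forms one terminus. A dye on that terminus can abolish dPspCas13b labeling, probably by disturbing folding or recognition. For those guides, chemistry belongs on the free spacer end, which is 5′ for PspCas13b and 3′ for RfxCas13d.

Third, identify the protein in hand. This group uses dCas9 with a single guide RNA. The essential scaffold contacts lie inward of its 3′ tail, and terminal 2′-O-methyl phosphorothioate is well tolerated at both ends. There is no terminal Cas13 repeat to preserve, so the standard design is appropriate.

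The procedure follows directly.

1. Order the purified guide with three protected nucleotides at each end, as offered, together with a non-targeting guide of matching chemistry.

2. Preassemble each with dCas9-EGFP, using a modest molar excess of guide, and inject equal volumes at the one-cell stage. Include the unprotected guide as a reference.

3. Image at matched stages with identical settings. Calculate signal-to-noise as dot intensity minus mean nuclear background, divided by the standard deviation of that background.

4. Exclude nucleolar accumulations, and check that the dots agree with DNA FISH and are absent with the non-targeting guide.

5. Titrate the dose for contrast and normal development, then record the time course with the guide protected at both ends.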